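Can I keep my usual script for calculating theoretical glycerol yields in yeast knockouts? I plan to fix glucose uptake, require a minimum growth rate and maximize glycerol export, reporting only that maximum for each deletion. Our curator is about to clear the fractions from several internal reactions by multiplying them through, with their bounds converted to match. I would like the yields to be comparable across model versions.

Multiplying a reaction through by some factor divides its flux by that factor, while the amount of material converted stays the same. This causes trouble when an objective adds up many fluxes, as linear MOMA and total-flux minimization do. The rewritten reaction gets a different weight, so the solver may favor another route. In those cases you would compare rescaled models and use metabolite turnover if you needed independence from scaling.

Your objective, though, is one flux, glycerol export, and you report only its maximum. With the bounds converted, the new version permits exactly the same physical states as the old one. Glucose uptake, growth and glycerol export have the same values in each corresponding state, so the highest attainable yield is identical, within solver tolerance. The solver might return different internal fluxes among tied solutions, but those all share the number you are reporting.

You need no correction or new objective. Keep the script, divide maximum export by glucose uptake as usual, and compare the yields directly.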